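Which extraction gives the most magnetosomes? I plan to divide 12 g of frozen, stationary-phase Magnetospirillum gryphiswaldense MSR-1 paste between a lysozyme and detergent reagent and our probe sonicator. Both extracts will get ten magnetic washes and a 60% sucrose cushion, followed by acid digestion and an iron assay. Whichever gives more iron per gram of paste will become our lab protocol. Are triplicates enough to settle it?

Your iron number will come from everything that reaches the digestion tube, including unopened bacteria. After about 90% lysis with lysozyme and detergent, whole cells stay in the preparation through all ten washes and the cushion. That preparation also gives more iron than a mechanically lysed one. Replication cannot tell you whether the excess is usable product.

The excess may be unreleased crystals and other iron inside those cells, since magnetite accounts for only about 25–45% of cellular iron. Another idea, so far untested, is that the reagent damages magnetosome membranes and makes clumps that the magnet collects better. That would be released magnetite, so don't adjust your figures by percent lysis.

For a lab protocol, the most useful step is to break the cells mechanically. Suspend them at 10% (w/v) in 50 mM HEPES, 5 mM EDTA, pH 7.4, at 4°C. Sonicate with a 20 kHz probe at 70% amplitude for 20 minutes, pulsing 1 second on and 1 second off, or homogenize once at 10 kpsi. Either avoids the carryover seen by electron microscopy and breaks fewer chains than the enzyme treatment.

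If you still need the comparison, do this:

1. Save some starting material, and divide its iron content by its cell count to get iron per cell.
2. Disperse each finished preparation.
3. Count cells by phase contrast alongside a DNA stain. Staining alone can miss damaged cells that have lost their DNA.
4. Add a known number of cells to a spare aliquot and confirm that your count finds them.
5. Multiply the cells in each preparation by iron per cell. This estimates the most iron they could contribute.
6. Compare that amount with the iron difference between preparations.

If it is a small part of the difference and no clumps could conceal cells, rank by the uncorrected iron. If it covers much of the difference, or clumps defeat the count, drop the ranking and re-extract mechanically.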